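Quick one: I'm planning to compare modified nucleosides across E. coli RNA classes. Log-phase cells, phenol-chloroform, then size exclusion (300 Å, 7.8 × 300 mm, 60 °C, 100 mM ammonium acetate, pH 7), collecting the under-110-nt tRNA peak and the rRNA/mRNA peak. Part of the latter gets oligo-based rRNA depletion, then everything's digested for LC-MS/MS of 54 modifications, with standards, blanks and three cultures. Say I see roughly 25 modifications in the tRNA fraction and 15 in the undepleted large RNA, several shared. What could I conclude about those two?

The shared modifications make me think first about carryover, since tRNA is much more densely modified than rRNA. But tRNA is far smaller than 16S and 23S rRNA, and running at 60 °C helps release any that is bound, so they should separate well. Your panel should also reveal carryover through tRNA-specific nucleosides such as queuosine or 4-thiouridine. Any 5S rRNA in the tRNA peak adds no modifications, because it is unmodified in E. coli.

Overlap is expected anyway. Pseudouridine, 5-methyluridine, 7-methylguanosine and 2-methyladenosine all occur in both classes, and your counts are about right for each. The undepleted large RNA is roughly 95% or more rRNA, so its profile essentially describes the ribosome, and questions about mRNA belong with the depleted sample.

With clean blanks and agreement across cultures, you could conclude that log-phase tRNA carries a wider range of modifications than rRNA, roughly 25 versus 15 of the 54 you measured, and that the two have distinct but overlapping sets.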